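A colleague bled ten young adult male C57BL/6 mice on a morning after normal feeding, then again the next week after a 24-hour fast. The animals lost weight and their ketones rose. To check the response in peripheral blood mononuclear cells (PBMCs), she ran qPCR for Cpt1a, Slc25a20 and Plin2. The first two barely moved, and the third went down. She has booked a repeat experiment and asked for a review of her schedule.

Measure Srebf1, Insig1 and Scd1 in the existing cDNA before fasting any more animals. All three should decline, because falling insulin represses the SREBP-1 lipid synthesis pathway.

Her chosen genes are PPARα targets. They increase in the PBMCs of fasting people, but unchanged Cpt1a and Slc25a20 with reduced Plin2 is what a successful 24-hour mouse fast can produce. The reason for the difference is unknown, and a repeat would probably look the same.

For each new target, she should confirm that the fed signal is comfortably detectable, then subtract mean reference Ct to get ΔCt. Each mouse's fasted ΔCt minus its fed ΔCt gives ΔΔCt, and 2^(−ΔΔCt) should be below one. The verdict belongs to the whole group, as mice that start low tend to drop less.

If the panel declines alongside the weight and ketone changes, she can keep the samples and cancel the booking. If it does not, she should examine baseline feeding, detection limits and cell composition. Support for these markers is narrow and other laboratories have had mixed results, so she should see them work in her own samples before adopting them routinely.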